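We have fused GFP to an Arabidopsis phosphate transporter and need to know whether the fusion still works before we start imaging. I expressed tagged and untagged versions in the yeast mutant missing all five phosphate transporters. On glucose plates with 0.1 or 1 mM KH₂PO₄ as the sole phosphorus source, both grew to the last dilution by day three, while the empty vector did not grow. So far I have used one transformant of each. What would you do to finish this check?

Repeat the assay on the same medium. These plates can mislead when a protein transports too weakly to supply all of a cell's phosphorus. Had your fusion failed, I would have added a matched series with 1 mM glycerol-3-phosphate to support basal growth before declaring it dead. Your fusion rescues clearly on phosphate alone, so that series is unnecessary.

Take three independent transformants per construct and pregrow them as before. Wash them, starve them of phosphorus for four hours, and bring them to an OD₆₀₀ of 0.5. Spot 5 µL of tenfold dilutions, placing tagged, untagged, empty-vector and wild-type cells together on each plate. Keep the medium free of galactose, incubate at 28°C, and photograph on days two and three.

Run an anti-GFP immunoblot as well, since a cleaved tag could leave untagged protein doing the work. If the rescue repeats and the fusion is intact, report that it complements in yeast and begin imaging. Similar spots do not establish identical transport rates, so use radiolabeled uptake if you need that comparison.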